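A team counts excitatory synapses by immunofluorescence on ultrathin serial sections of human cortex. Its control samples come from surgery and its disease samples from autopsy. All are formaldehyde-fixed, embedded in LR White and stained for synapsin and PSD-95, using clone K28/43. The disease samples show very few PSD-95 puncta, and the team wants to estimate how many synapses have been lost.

Question 1. Do these counts measure synapse loss?

They do not. K28/43 labels surgical cortex well but fails almost completely in identically embedded autopsy cortex, where related clones still find PSD-95. A postmortem change to its epitope is plausible but untested.

Question 2. What should the team do next?

It should screen sibling clones on its own autopsy material, beginning with K28/77 and adding K28/74 and K28/37. Each is titrated on serial 70 nm sections from several donors, with synapsin and an independent PSD-95 antibody as references. Ignoring lipofuscin, the team looks for puncta that continue across sections beside synapsin. The best clone detects many reference-defined synapses per unit volume and has a high fraction of its puncta at those synapses. Both groups are then stained with it.

Question 3. Would a remaining deficit prove a disease effect?

It would not. Evidence on autopsy labeling is thin, and even working clones may not recover surgical densities. The team should reproduce the deficit with a second clone and seek autopsy controls.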